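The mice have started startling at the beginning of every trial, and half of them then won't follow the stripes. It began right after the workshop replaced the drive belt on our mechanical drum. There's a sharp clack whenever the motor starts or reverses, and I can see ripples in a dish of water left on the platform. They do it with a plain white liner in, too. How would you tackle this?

The new belt is almost certainly jolting the rig, since the white liner rules out the stripes. I'd pause testing and show the workshop the ripples.

- Have them check belt tension, tooth profile, alignment and pulley set screws. Slack or play clacks on reversal, while overtightening transmits motor vibration. Rocking the drum by hand with the power off should reveal any play.
- Ramp the speed over about a second, with a pause before reversing.
- If ripples remain, put the motor on rubber mounts and support the platform separately. Failing that, refit the original belt type.

Once reversals are quiet and the water stays still, give the mice two or three short daily habituation sessions and check controls against their old scores. Repeat anything measured since the repair, because freezing can pass for poor vision.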